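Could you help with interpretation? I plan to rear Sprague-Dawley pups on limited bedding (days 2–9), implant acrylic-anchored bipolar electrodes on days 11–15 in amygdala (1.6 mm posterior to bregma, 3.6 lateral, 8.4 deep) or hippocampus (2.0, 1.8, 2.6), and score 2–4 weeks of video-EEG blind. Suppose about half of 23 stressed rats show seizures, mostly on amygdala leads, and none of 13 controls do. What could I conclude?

Let's imagine our conclusion proves wrong despite seizure-free controls, and work backwards. One step those controls cannot check is where the tips ended up. The brain and skull keep growing after we fix the electrodes, so an error of roughly half a millimetre is plausible. That could change the amygdala subnucleus or put an occasional tip in neighbouring cortex. But our targets lie about 6 mm apart, and bipolar recording favours local signals, so we are unlikely to confuse them. Nor would scattered placements produce seizures only in stressed rats.

We also implant every animal, so controls cannot reveal whether stressed brains react differently to electrode injury. For that to explain everything, a fine wire would have to provoke seizures in half of one group and none of the other. A contribution is possible, particularly just after surgery, but it becomes less likely if events persist for weeks. Even then, rearing would have changed seizure susceptibility.

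With about 12 of 23 against none of 13, we can conclude that limited bedding promotes seizures in a substantial fraction of these implanted rats, assuming that the cases span several litters. The recordings support involvement of the amygdala region, with terminal histology confirming the tip positions. We should express that as a proportion of rats implanted at each site, and stop short of claiming that seizures begin there, since they could spread from unrecorded tissue. We would reserve the word epilepsy for animals with recurrent spontaneous seizures well beyond surgical recovery.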